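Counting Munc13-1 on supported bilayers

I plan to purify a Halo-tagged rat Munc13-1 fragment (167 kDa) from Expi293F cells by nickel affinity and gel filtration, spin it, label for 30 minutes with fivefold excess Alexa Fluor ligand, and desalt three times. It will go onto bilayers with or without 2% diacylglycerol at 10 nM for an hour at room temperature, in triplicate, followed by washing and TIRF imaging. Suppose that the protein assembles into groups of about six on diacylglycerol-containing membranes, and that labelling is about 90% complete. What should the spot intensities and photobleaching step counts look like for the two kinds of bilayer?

What the microscope reports is the number of dyes within a diffraction-limited spot, so we should ask what else could put several there. Oligomers formed in solution could do it. However, gel filtration and spinning remove most existing aggregates, and a short labelling with one dye per Halo tag is unlikely to create many more. To mislead us, they would have to make up much of the bound protein and land selectively on diacylglycerol. If there were no membrane-induced assembly, we would expect similar steps per spot on both bilayers, even if the number of spots differed. Our diacylglycerol-free bilayer therefore provides a useful check.

Free dye could add single-step spots, but three desalting passes and washing should leave little. Unrelated molecules could also share a spot, although this is minor if spots are well separated.

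Now we can count. With six proteins and 90% labelling, we expect 5.4 dyes on average: about 53% of hexamers carry six, 35% carry five and 10% carry four. Almost none will be invisible.

On diacylglycerol bilayers, we should see bright spots with roughly five to six times the single-dye intensity, bleaching mostly in five or six steps, probably alongside some unassembled monomers. Occasional merged steps will lower the counts slightly, and variation in true cluster size will broaden them. Without diacylglycerol, we should see dimmer and probably fewer spots, mostly bleaching in one step and sometimes two, with no peak near six.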